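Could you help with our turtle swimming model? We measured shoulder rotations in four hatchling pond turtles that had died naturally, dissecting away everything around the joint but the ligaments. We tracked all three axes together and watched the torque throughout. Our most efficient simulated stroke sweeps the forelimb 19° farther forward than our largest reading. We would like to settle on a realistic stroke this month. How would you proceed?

Most people would first clip the stroke to the largest reading, but that could remove real behaviour. Even meticulous cadaver measurements can fall about 20° short of ordinary living movement. That estimate is tentative and needs checking in turtles.

Start by comparing your 19° with the spread of the four individual maxima. If they are similar, retain the stroke provisionally, provided the bones neither overlap nor separate. Report runs with existing and looser limits. Then record swimming hatchlings, ideally with two X-ray views, and judge the whole stroke against their shoulder poses.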